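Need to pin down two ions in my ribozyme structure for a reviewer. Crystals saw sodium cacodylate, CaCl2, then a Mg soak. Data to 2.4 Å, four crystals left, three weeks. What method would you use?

I'd use long-wavelength anomalous diffraction, backed by coordination geometry. It picks out calcium directly, whereas Na+ and Mg2+ have the same electron count and almost no anomalous signal.

Request beamtime now, and meanwhile calculate an anomalous map from your existing images with Friedel mates kept separate. Collect from one crystal, treated exactly like the original, at about 1.9 to 2.1 Å wavelength, using two or three low-dose 360 degree sweeps in different orientations. Calcium should give roughly three times the phosphorus signal, so your backbone is the control. If nearby phosphates show and the ion doesn't, substantial calcium is unlikely. A home copper source is a workable fallback with high multiplicity.

For a silent site, refine without metal distance restraints. A regular octahedron near 2.1 Å supports Mg, while distances around 2.4 Å with five or six less regular ligands favor Na. At 2.4 Å resolution that is only supporting evidence, so soak a second crystal with about 10 mM MnCl2 for an hour and collect near 1.85 Å. A manganese peak supports a divalent site, though it doesn't prove the original occupant.

Keep two crystals in reserve. Give the reviewer the anomalous and omit maps, distances, ion and ligand B factors, and a CheckMyMetal report, and call any unresolved assignment tentative.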